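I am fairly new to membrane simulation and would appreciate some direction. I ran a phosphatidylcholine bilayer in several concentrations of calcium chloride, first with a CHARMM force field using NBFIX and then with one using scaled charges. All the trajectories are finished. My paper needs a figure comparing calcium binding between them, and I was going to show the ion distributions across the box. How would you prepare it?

Make the main figure a plot of directly coordinated ions per lipid against bulk concentration. Distributions across the box can look alike even when NBFIX binds far fewer ions, because calcium pushed out of direct contact can remain hydrated at the same depth.

Select the phosphate and ester carbonyl oxygens, and confirm that the first minimum of their radial distribution function with calcium is near 0.325 nm in both models. Frame by frame, tally ions closer than this to any of them, respecting periodic boundaries and counting no ion twice. Divide the average by the number of lipids in the whole bilayer.

For each run's concentration, multiply the ion-to-water ratio farthest from the membrane by 55.5 M. The model that binds more leaves less in solution. Add an experimental isotherm where available, and verify that ions exchange repeatedly. Your distributions can go in the supplement.

If you extend this to phosphatidylserine, select its carboxylate oxygens as well and test both models, as NBFIX may then bind equally or more.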